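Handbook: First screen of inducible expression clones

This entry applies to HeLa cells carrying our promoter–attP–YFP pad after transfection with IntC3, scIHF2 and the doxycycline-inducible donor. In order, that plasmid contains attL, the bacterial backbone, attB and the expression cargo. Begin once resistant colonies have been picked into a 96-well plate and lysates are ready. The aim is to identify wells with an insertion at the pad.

Design the screen around whole-plasmid insertion through attL, which IntC3 favors over the natural partner, attB.

1. Open the donor at attL and draw promoter–attP–backbone–attB–cargo–attL–YFP, because the backbone is usually retained.
2. Amplify from promoter to backbone and from cargo end to YFP. Requiring an attB-derived junction would reject these wells.
3. Test alongside for attB entry, both with and without backbone, and sequence the products. Support for the preference comes from a single locus and cell line, so ours needs checking.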